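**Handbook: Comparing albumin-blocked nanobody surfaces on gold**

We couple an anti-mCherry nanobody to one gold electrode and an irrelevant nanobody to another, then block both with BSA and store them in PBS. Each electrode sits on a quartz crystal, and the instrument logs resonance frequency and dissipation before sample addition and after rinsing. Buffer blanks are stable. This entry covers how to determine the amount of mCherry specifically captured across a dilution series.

A quartz crystal's frequency falls as mass attaches to it, so a reading taken after rinsing reports material that has stayed behind. That determines how the control should be treated.

When nanobody electrodes are read by open-circuit potential or transistor gating, proteins can shift a BSA-blocked control's potential even though they rinse away. Subtraction then distorts the signal, and overnight conditioning in dilute lysozyme is worth trying. Here the recorded quantity is frequency. A potential shift that leaves no mass behind does not register as capture, so ordinary PBS storage and control subtraction are appropriate.

1. Equilibrate both crystals in running buffer at a fixed temperature, because temperature changes and mounting stress cause drift.
2. Record a steady baseline for each crystal, since each has its own starting frequency.
3. Apply the same mCherry concentration to both for the same time, so that the control has an equal opportunity to adsorb protein nonspecifically.
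4. Rinse with the original buffer and read after a fixed interval. This removes differences in liquid density and viscosity and keeps dissociation comparable between samples.
5. Inspect both traces, then subtract the control's frequency change from the sensing crystal's change. Protein retained on the control is real mass and estimates the nonspecific contribution.
6. Check that dissipation changes are small and that frequency shifts divided by overtone number agree. If so, use Δm = −CΔf/n, where Δf is the unnormalized shift, n is the overtone number and C is 17.7 ng/(cm²·Hz) for a 5 MHz crystal. Otherwise, use a viscoelastic model, because the formula assumes a rigid film.
7. Repeat across the series with replicate crystals to estimate variability. Report the result as hydrated mass, since water moving with the protein contributes to the signal.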